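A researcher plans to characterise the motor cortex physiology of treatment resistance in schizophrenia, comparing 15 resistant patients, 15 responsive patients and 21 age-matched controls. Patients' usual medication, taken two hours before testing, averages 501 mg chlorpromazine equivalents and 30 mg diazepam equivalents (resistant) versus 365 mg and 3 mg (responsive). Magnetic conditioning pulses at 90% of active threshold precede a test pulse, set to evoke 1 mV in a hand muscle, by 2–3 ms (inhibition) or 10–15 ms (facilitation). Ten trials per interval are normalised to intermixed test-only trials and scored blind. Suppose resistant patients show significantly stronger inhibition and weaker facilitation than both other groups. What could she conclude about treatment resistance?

Let's list what separates our patient groups besides resistance. The antipsychotic dose is about 1.4 times higher in the resistant group. That could shift excitability, but the gap is modest and antipsychotic effects on these measures are inconsistent, so it is a weak explanation.

The benzodiazepine dose, however, is ten times higher, and we test two hours after dosing, near peak effect. Inhibition at 2–3 ms depends on GABA-A receptors, whose action benzodiazepines enhance. These drugs typically strengthen that inhibition and reduce facilitation, which is exactly our pattern. An extra 27 mg of diazepam equivalents could plausibly produce the whole difference, even allowing for partial tolerance.

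Would our calibration cancel this? Scaling to threshold and to a 1 mV response equalises baseline output, but the drug acts on the inhibition recruited by the conditioning pulse. That affects the conditioned response disproportionately, so it survives in the ratio.

She could therefore conclude only that the groups differ as medicated, with benzodiazepines the likeliest cause. Adjusting statistically for dose would be unreliable with so little overlap between small groups. To learn about resistance, we need benzodiazepine-free patients or groups matched for dose and timing, without abrupt withdrawal, which is unsafe and itself alters excitability.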